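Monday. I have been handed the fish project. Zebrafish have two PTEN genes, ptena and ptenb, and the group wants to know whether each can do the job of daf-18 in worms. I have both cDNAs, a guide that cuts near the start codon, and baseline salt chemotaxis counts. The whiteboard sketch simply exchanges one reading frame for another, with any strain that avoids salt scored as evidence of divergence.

These counts come at the end of a chain: the insert is transcribed, enough protein accumulates, and that protein works with worm partners. A break anywhere gives salt avoidance, but only the last would mean divergence. Sequencing and RT-PCR cannot tell me about protein supply.

Human PTEN is my warning. Transcribed between the daf-18 promoter and 3′ UTR, it can look dead despite being able to substitute at single copy. Its working arrangement is native promoter, GFP::T2A, PTEN, unc-54 3′ UTR, and a retained selection cassette downstream.

I will therefore put each fish cDNA into exactly that arrangement. Changing only the UTR is tempting, but its contribution has not been isolated, and low protein is itself an unproven explanation. I am also extrapolating from one human gene.

To check, I need wild type and a matching construct without cDNA, assayed the same day with plates as replicates. If either fish gene fails, I will overexpress it from an array in the relevant tissue. Rescue would send me back to the expression design.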